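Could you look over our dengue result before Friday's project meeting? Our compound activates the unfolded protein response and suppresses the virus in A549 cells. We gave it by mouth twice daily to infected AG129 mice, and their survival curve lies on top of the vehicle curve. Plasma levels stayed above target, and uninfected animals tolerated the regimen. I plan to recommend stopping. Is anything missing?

Overlapping curves arise when a drug is ineffective, but also when the mouse lacks something it needs. AG129 mice have no type I or II interferon receptors, and even a drug acting on protein folding may need them.

Before stopping, infect marrow-derived macrophages from AG129 and wild-type mice, using vehicle or nontoxic drug concentrations. Check that both support replication, then compare log10(vehicle titer / treated titer) between strains. Inhibition in both supports stopping. Inhibition only in wild-type cells leaves efficacy unresolved, so hold the decision, although interferon dependence remains unproven.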